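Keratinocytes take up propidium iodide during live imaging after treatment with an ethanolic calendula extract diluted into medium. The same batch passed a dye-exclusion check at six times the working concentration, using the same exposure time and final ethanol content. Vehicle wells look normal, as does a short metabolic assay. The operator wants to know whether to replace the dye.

Treat the staining as possible membrane damage. Harmful constituents may precipitate at high doses, and metabolism can outlast membrane integrity. Image a twofold series from the screened dose to eightfold below the working dose, including the working dose itself, at constant ethanol. Scale the stained fraction between vehicle (0%) and permeabilized cells (100%). Accept only doses below the lowest that exceeds about 10%, distrusting any recovery above it. Compare cell-free absorbance before and after brief, gentle centrifugation. Proportionally greater losses at higher doses indicate precipitation, without proving that it explains the staining.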